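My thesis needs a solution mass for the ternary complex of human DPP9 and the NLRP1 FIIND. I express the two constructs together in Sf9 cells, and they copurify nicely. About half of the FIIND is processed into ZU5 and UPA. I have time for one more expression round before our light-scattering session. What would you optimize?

Most people would push autocleavage further, but cleaved FIIND stays assembled and yields too little of the extra UPA you need. Your copurification probably reflects weak binary binding, which dissociates during SEC–MALS and leaves DPP9 dimer.

Spend the round adding a third virus, with SUMO fused directly to UPA's residue 1213, so that cellular processing exposes the native N-terminus. Inject the purified complex at 0.5–1 mg/ml and fit the leading peak separately, expecting 250–265 kDa against 190–200 for DPP9 alone. Reports from other labs are mixed, so also measure a batch without SUMO–UPA.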